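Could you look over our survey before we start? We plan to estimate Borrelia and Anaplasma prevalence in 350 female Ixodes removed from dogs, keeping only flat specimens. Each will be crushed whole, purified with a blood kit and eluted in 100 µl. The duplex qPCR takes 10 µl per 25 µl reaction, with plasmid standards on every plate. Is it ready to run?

Much of each reaction will be extract, while your standards arrive clean. Whatever accompanies a target can suppress its detection, and clean standards never show this. In plasma mass spectrometry, removing sodium can raise some amino acid signals, probably because it hinders their ionisation.

Here the unwanted company would be material surviving the kit, and infected ticks would read negative, lowering your prevalence. Extracts of ticks taken off hosts can inhibit qPCR even when the ticks are flat. Some reactions fail completely while others have normal Cq values, and one target can fail without the other.

Laboratories' results are mixed, so check first. Plan on 2 µl of undiluted extract, in duplicate. Take 40–50 test-negative extracts from these ticks, spike both targets into the master mix, and run 2, 5 and 10 µl beside a spike-only control. Count failures for each target, and accept only a volume with none, going below 2 µl if necessary.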